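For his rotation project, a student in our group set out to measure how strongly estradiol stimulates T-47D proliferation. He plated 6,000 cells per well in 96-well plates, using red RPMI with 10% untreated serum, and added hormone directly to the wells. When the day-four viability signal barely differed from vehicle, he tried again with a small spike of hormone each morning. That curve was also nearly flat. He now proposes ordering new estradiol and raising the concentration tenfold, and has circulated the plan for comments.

Both attempts kept the original medium, where the cells' own secretions collect and dampen estradiol-driven growth. Neither spiking nor a tenfold dose clears them, and the flat curves do not show that serum estrogen has filled the receptors. He should plate about 1,000 cells in 100 µL and let them attach overnight. Then, and on each following day, he should empty the wells, a few at a time, and immediately refill with 100 µL of freshly prepared estradiol or vehicle medium. Gains vary between cultures, so he should run unchanged wells alongside.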